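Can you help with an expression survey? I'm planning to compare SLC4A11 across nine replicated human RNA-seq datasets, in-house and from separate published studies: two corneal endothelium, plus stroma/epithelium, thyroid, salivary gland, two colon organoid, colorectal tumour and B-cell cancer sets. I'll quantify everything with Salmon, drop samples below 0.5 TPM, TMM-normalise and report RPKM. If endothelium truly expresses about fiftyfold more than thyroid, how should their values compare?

Consider what the cells go through before their RNA is captured. A donor endothelial cell sits in a cooling eye for hours, often spends days in storage medium, and is then stripped off and lysed. It may mount a stress response, but it generally remains a differentiated, pumping cell, which is why stored corneas work as grafts. SLC4A11 is an abundant part of that programme and should stay high. Prolonged culture could lower it, so check whether either endothelial set was expanded. A thyroid cell experiences surgical or post-mortem ischaemia before freezing, which is also unlikely to shift this transcript by anything approaching fiftyfold.

Once the cells are lysed, their RNA meets different extraction and library methods in each study. Because tissue and study largely coincide, these differences could inflate the endothelial values, and TMM cannot separate them from biology. It does reduce composition effects, such as thyroglobulin taking a large share of thyroid reads. For a well-expressed gene quantified through one pipeline, I would roughly allow a residual two- or threefold distortion in either direction. That affects the exact ratio and the order of similar tissues, but falls far short of creating or erasing a fiftyfold gap. Agreement between your two endothelial datasets provides a useful check.

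Dropping samples below 0.5 TPM could raise the average of a barely expressing tissue. However, endothelial SLC4A11 should be in the hundreds of TPM or more, so thyroid at one fiftieth would still clear the cutoff comfortably. The filter is more relevant to sets such as the B-cell cancers, where you should report how many samples were removed.

You should see endothelial RPKM far above thyroid, on the order of fiftyfold, with roughly twenty- to 150-fold being unsurprising. Your plan supports strong endothelial enrichment, with the fold difference reported as approximate.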